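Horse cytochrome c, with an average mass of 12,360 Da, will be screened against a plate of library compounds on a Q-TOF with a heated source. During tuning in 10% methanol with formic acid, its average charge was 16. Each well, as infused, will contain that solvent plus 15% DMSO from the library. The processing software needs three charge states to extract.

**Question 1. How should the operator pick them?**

Pick them from a compound-free well containing 15% DMSO, sprayed exactly as the screen will be. Record every charge state, then take the consecutive trio whose intensities add up to the most. The trio should contain the tallest peak, and sliding it up or down by one should not improve the total.

**Question 2. Why not reuse the tuning peaks, or aim higher in anticipation of supercharging?**

Both choices risk extracting the envelope's weak tail. DMSO lingers in drying droplets, yet at around 5–15% it can decrease charge, including that of proteins already denatured by acid. At 15%, be prepared for two or three fewer charges.

**Question 3. What can be entered before that well is run?**

Scaling 16 by 0.85–0.9 suggests about 14, so enter 13+, 14+ and 15+. Using m/z = M/z + 1.007, these fall at 951.8, 883.9 and 825.0. The covalently attached heme stays in M. These are placeholders, because not every laboratory sees the decrease. Test for it by comparing the control well with the tuning spectrum.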